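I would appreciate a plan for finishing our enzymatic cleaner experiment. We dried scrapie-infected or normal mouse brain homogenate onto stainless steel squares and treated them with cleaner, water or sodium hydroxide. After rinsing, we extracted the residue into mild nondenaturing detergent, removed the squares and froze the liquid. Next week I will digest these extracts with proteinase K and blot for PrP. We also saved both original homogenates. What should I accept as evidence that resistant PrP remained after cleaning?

Use the standard criterion, which is a protease-resistant core running about 6–8 kDa below undigested PrP.

That criterion can mislead when the enzyme acts on PrP still dried onto steel, because resistant protein may then survive as weaker bands that have not moved. You extracted the residue and took the squares out before digestion. Your enzyme will act on material in suspension, where the ordinary shift is expected.

1. Divide every extract and both original homogenates into two portions, one for proteinase K and one for buffer alone.
2. Try 25 µg/mL enzyme for 30 minutes at 37°C as your starting condition.
3. Stop with reducing sample buffer and 10 minutes at 95°C. Keep your prion precautions in place, since heating does not make the samples safe.
4. Load the same fraction of each square's extract and detect with an antibody to the PrP core.
5. Read the controls first. Extracts from both kinds of water-treated square should contain visible PrP before digestion. The enzyme should erase it from normal extract and normal homogenate. In infected homogenate and water-treated infected extract, the bands should move from roughly 25–35 to 19–30 kDa.
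6. If digested lanes retain only full-length bands, or normal samples fail to clear, suspect incomplete digestion. Check for cleaner carryover, titrate the enzyme and repeat before scoring them.
7. Call a cleaned square positive when its extract yields the shifted core, and compare its intensity with the water and sodium hydroxide groups.

Describe the outcome as resistant PrP recovered from the squares. Mild extraction can leave protein on the metal, so an empty lane does not show that the surface is clean. A real-time quaking-induced conversion assay would add a check on seeding activity, while any claim that the cleaner abolishes infectivity would need a bioassay.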